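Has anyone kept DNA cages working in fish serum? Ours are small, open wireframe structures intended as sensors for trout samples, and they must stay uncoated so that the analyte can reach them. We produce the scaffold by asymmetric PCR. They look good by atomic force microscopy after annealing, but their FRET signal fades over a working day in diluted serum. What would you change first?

I would make the scaffold with 20% α-thio-dNTPs, which puts nuclease-resistant phosphorothioate linkages into its backbone. For each of the four bases, mix 160 µM ordinary nucleotide with 40 µM of the thio form. Keep your usual asymmetric reaction with a high-fidelity Taq blend, then gel-purify and fold.

Resist going higher just because the PCR allows it. You can still recover plenty of strand at 50%, yet it assembles badly and the cages are quickly digested. Even 35% can leave scaffold unfolded, and a larger staple excess offers no apparent cure. Around 15–20%, you can hope for about double the ten-hour survival.

That estimate comes from a narrow base and may not hold for trout. Try 0, 10, 15, 20 and 35% with a single serum lot, and inspect each under your microscope. Read donor-only (I_D) and donor–acceptor (I_DA) cages to get E = 1 − I_DA/I_D. After a closing DNase digest, the surviving share is (E − E_digested)/(E_initial − E_digested). Keep the mixture that folds cleanly and lasts longest.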